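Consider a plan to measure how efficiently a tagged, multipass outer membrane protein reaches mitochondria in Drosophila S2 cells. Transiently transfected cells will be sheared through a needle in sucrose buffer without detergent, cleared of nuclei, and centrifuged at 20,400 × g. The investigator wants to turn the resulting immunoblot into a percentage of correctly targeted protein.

Let T be the amount of protein in the postnuclear sample, m the share that was mitochondrial in life, and r the share of that mitochondrial protein that pellets. If no other pool sediments, the pellet holds P = rmT and the supernatant holds S = (1 − m)T + (1 − r)mT. Therefore P/(P + S) = rm.

Reading this ratio as targeting efficiency assumes that r equals one, which transmembrane segments do not guarantee. Transiently expressed MITOL has four and appears mitochondrial by imaging, yet a substantial share remains in the 20,400 × g supernatant of needle-homogenized HeLa cells. Whether other proteins or fly cells behave likewise is unsettled, so the MITOL precautions are a starting point here.

Blot equal cell equivalents of both fractions, with mitochondrial and cytosolic markers, to obtain P and S. Because one ratio cannot determine both r and m, check location independently by imaging intact cells, remembering that faint, diffuse staining is easily missed. Report P/(P + S) as the share pelleted, and describe the remainder as cytosolic only if the images support that.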